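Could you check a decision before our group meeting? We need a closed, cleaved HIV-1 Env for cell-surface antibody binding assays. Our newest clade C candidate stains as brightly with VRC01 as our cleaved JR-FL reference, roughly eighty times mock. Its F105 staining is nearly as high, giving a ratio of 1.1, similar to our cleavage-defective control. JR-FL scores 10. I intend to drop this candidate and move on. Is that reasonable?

Yes, drop it. A low ratio can wrongly condemn a cleaved Env when shielding of the CD4 binding site leaves VRC01 and F105 both near background. Your candidate binds VRC01 strongly, so that explanation is ruled out, and the ratio is low because F105 really binds.

Record it as uncleaved or open. The stain cannot distinguish those states, but neither suits your assay, so further antibodies would not change the decision. Continue with candidates whose mock-subtracted VRC01/F105 ratios approach that of your cleaved reference.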